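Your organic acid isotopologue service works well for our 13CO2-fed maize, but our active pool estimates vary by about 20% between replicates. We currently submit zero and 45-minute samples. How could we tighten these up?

I'd add early time points first. By 45 minutes, label can also reach slower, non-photosynthetic malate, so treat your estimate as an upper bound, even if labelling has plateaued.

1. Sample at 0, 5, 10, 15 and 20 seconds, plus 2 and 45 minutes, with at least four plants each. If numbers are tight, drop 15 seconds. Aspartate is nearly all active, so use it as a clock, checking that its unlabelled share (M+0) falls below about 20% by 2 minutes. Regress malate M+0 (%) on aspartate M+0 (%) across individual samples from 0 to 20 seconds. The active percentage is 100 minus the intercept, assuming both active pools label at similar rates. The gap from the 45-minute estimate varies and may be small, so compare both in your leaves.
2. Standardise leaf, position and time of day, and exclude the midrib, since malate content varies with all of these.
3. Wait for steady photosynthesis, usually 20 to 30 minutes, match CO2 across the switch, and freeze in the light, because shading shifts these pools within seconds.
4. Measure amounts and enrichment in the same extract, with an internal standard added at extraction. Multiply total malate per leaf area by the active fraction and report that amount with its confidence interval, since storage differences alone change the fraction.

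Before growing more plants, check whether enrichment and total amount vary inversely in your existing data, which would point to storage. Also submit three separately extracted aliquots of one leaf powder. If they agree within 5 to 10%, the scatter mostly arises before extraction, and any remaining after these changes needs more replicates.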